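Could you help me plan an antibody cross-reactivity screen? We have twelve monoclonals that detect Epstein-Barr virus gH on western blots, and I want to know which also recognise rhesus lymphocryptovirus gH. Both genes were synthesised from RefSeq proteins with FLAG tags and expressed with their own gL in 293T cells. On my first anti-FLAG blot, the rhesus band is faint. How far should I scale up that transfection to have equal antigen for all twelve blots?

Check the rhesus construct before scaling up. RefSeq rhesus gH has a probable assembly error near codon 614. Three extra bases keep the frame open but alter several residues, remove a cysteine and severely reduce expression. Extra lysate would only supply more of the wrong antigen.

1. Obtain the independent long-read sequence from the same strain. The submission behind RefSeq is not independent.
2. Align both translations with several homologues and inspect every difference, since overall identity hides short faults.
3. Rebuild the gene using the version supported by independent reads and conservation.
4. Express the old, corrected and Epstein-Barr constructs with their gL partners, keeping vector and tag constant.
5. Blot dilution series from equal total protein, and normalise unsaturated FLAG signals to a total protein stain.

If correcting that segment alone restores the band, it explains the deficit. Calculate your scale-up from the corrected construct, because there is no established fold change and the species may still differ. If the band stays faint, examine transfection, gL expression and solubility before screening.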